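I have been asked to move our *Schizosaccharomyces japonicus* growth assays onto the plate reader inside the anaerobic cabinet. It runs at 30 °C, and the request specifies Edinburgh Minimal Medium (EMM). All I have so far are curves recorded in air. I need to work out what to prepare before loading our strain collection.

My aerobic curves cannot validate this medium. The yeast needs no added sterols anaerobically and can approach aerobic rates in EMM at 37 °C, but laboratories disagree about EMM, and nobody knows why. I'll pilot wild type in this reader at 30 °C, comparing EMM with yeast extract with supplements (YES), alongside aerobic controls. First comes an anaerobic preculture in each medium, since lipids made in air support several misleading divisions. If only anaerobic EMM fails after reinoculation, I'll use YES or buffered, supplemented yeast nitrogen base, both tested alternatives.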